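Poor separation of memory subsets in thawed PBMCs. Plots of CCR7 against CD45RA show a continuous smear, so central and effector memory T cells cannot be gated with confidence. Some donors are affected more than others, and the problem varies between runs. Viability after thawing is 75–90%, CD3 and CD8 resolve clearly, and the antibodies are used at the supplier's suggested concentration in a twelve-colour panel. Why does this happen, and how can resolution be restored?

Weak CCR7 staining is likeliest, because it is a dim marker sensitive to staining temperature and thawing. Try these in order:

- Stain CCR7 first for 20 minutes at 37°C, using a titrated, bright conjugate such as PE or BV421. Titrate CD45RA too.
- Rest thawed cells for a few hours or overnight to allow recovery, and exclude dead cells.
- Run a CCR7 fluorescence-minus-one control. A broad negative indicates spillover spreading, so reassign fluorochromes.

Compare cold and warm staining on rested and unrested cells from one donor, then include that donor in every run. Gate CD4 and CD8 cells separately, using naive cells as the positive reference.

Some continuum is biological and donor-dependent. If it persists, add CD27 and CD45RO, avoiding CD62L, which is lost with freezing and thawing.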